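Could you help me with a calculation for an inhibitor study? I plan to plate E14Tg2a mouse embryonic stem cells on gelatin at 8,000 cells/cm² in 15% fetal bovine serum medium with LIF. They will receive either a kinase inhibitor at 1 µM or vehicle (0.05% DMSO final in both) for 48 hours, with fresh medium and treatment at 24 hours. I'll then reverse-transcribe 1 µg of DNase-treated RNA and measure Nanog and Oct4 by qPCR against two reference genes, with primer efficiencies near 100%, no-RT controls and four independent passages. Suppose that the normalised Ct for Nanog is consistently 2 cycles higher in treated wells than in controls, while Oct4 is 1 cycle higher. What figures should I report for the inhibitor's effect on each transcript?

With efficiencies near 100%, each extra cycle means half as much starting transcript, so relative expression is 2^(−ΔΔCt). Your differences are already normalised to the reference genes, making ΔΔCt +2 for Nanog and +1 for Oct4.

DMSO can influence pluripotency, but 0.05% is well below the roughly 1% used to encourage differentiation, and both groups receive the same amount on the same schedule. To distort this comparison, it would have to interact strongly with the inhibitor, which is unlikely at that dose. The differences can be attributed to the inhibitor.

Calculate ΔΔCt within each passage, take the mean and 95% confidence interval across the four passages, and then convert these to fold changes. Run any statistical tests on the Ct scale.

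Report **Nanog at 0.25 times the vehicle level (a 75% reduction, log₂ fold change −2)** and **Oct4 at 0.50 times the vehicle level (a 50% reduction, log₂ fold change −1)** after 48 hours.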